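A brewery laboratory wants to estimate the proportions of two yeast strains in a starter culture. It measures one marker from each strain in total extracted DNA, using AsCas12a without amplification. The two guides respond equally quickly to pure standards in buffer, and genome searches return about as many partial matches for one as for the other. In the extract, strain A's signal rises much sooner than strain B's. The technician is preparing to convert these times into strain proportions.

**1. Does the earlier signal show that strain A is more abundant?**

It does not. Cas12a pauses at unrelated sites carrying a PAM and a matching seed. The delay depends on how long each pause lasts as well as how many occur, so equal counts can conceal severalfold differences in slowdown. Buffer standards miss this.

**2. What should the technician inspect in the guides?**

She should count purines, G/C bases and uracils in the first eight spacer bases beside the PAM, reading the guide strand. Seeds with roughly five or more purines and little GC tend to be slowed least. Pyrimidine-rich seeds, especially uracil-rich ones, tend to be slowed most. Such a seed could make strain B look scarce and is worth replacing.

**3. How can she obtain trustworthy proportions?**

Composition is only a rough ranking, untested in yeast DNA. She should run triplicate standards with and without marker-free yeast DNA at the working concentration, subtract no-target controls, and find the times to half-plateau. Dividing the half-time with background by that without gives each slowdown. She should then calibrate each guide in that background.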